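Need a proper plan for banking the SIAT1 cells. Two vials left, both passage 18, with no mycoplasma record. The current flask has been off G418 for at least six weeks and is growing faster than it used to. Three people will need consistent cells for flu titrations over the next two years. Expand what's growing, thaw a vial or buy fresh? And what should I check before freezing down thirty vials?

Buy fresh from a recognized collection such as ECACC. It's a small cost for two years of consistent titrations. Don't bank the current flask, since six weeks off G418 may have reduced sialyltransferase expression, and faster growth suggests drift. If you can't buy, thaw one passage 18 vial in quarantine, restore selection and keep the other in reserve.

Follow the supplier's recovery instructions, then maintain in G418, usually 1 mg/ml. Freeze about ten master vials within two or three passages and expand one into your thirty working vials. Use log-phase cells over 90% viable, at 1 to 2 million per vial in serum-containing medium with 10% DMSO. Cool at 1°C per minute and move to vapor-phase nitrogen the next day, split between two tanks if possible.

Before freezing, test for mycoplasma by PCR and check sterility after antibiotic-free culture. Confirm alpha-2,6 sialic acid by SNA lectin flow cytometry against parental MDCK, and titrate a familiar reference stock, ideally a recent H3N2. If you use the old vials, confirm the species too.

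A week later, thaw one vial and recheck recovery, mycoplasma and titer before releasing the bank. Have everyone restart after about three months or 20 passages. Three people thawing quarterly will use 24 vials, so thirty is enough, with the master as backup.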